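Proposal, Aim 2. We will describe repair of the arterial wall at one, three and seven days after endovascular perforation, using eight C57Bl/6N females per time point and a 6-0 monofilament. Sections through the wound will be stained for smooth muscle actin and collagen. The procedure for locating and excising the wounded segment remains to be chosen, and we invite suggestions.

Review. The open item matters because the lesion is placed by an instrument that the operator can neither see nor steer. Such an instrument, if fairly rigid, is apt to run straight ahead where its conduit curves. The damage then falls earlier along the route than intended.

The natural choice would be to excise the carotid bifurcation, as diagrams suggest. But this filament has a sharp bend to pass first, and in a repair study the error would be hard to spot, because wall that was never injured could be scored as fully healed.

In C57Bl/6 mice, perforation usually seems to occur in the proximal intracranial carotid, probably owing to that bend. It varies among animals, and probably with strain or filament size, so I suggest adding a mapping pilot. In freshly euthanized mice, advance your filament about 2 mm past resistance, leave it there, remove the calvarium, and record where it emerges before cutting it and removing the brain. For the time course, specify excision under direct vision from the inner opening of the carotid canal through to the first parts of both cerebral branches, with sectioning starting proximally.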